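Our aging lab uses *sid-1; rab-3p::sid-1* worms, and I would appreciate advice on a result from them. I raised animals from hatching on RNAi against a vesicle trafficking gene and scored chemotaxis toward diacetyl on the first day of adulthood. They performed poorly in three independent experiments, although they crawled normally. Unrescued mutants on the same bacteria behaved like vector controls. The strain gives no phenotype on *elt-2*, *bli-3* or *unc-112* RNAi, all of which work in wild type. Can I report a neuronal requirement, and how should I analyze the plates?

Yes, the usual neuronal interpretation is reasonable. Assigning a tissue with this strain becomes difficult when an experiment runs into later adulthood, as lifespan assays do, because *rab-3* transgenes can begin expressing in the intestine at around day 5. You scored your animals on day 1, so expression arising days afterward cannot have influenced their behavior. Your tissue controls also cover the developmental period you used.

Go ahead with the standard analysis. For each plate, calculate the chemotaxis index as the number of worms at the odor minus the number at the control spot, divided by the total number scored. Average the plates within each independent experiment, and compare target RNAi with vector in both rescued and unrescued animals, treating experiment as a block. Report the difference with its confidence interval, and show the crawling data to address a general movement defect.

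You can state that the gene is required in neurons for normal diacetyl chemotaxis in young adults. That conclusion needs no additional work in aged worms.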